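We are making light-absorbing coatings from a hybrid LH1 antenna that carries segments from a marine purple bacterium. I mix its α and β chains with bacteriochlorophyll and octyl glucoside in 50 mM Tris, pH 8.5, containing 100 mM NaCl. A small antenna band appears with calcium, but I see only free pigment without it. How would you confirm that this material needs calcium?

The natural first move is a wild-type control, but wild type can tolerate salt that stops a fragile hybrid assembling. Your ionic strength exceeds 0.1 M, and even 0.06 M can erase calcium-free assembly. Retest near 0.02 M, using 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, without NaCl or back-titration. Compare spectra at 4 °C with and without 5 mM CaCl₂. Any calcium-free LH1 rules out a strict requirement, while its absence means only that none was detected. Evidence for this salt sensitivity is thin, so add NaCl back gradually to check your hybrid.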